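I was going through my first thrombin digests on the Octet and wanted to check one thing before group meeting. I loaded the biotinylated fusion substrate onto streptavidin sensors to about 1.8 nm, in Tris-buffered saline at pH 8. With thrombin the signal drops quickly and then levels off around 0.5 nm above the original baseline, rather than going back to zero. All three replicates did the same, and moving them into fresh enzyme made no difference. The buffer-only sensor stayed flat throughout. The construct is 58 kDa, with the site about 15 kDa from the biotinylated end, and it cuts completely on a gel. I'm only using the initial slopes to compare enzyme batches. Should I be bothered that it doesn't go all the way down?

No, that plateau is what you should expect. Thrombin releases the outer 43 kDa, while the biotinylated 15 kDa piece stays on the streptavidin. That stub is about 26% of the construct, and 26% of 1.8 nm is 0.47 nm, very close to your 0.5 nm. BLI signal is only roughly proportional to mass, but the gel and the lack of further change in fresh enzyme both support complete cleavage.

Your initial slopes are fine for comparing batches. Keep the loading and nominal enzyme concentration the same, and fit about the first 10% of the drop, diluting the enzyme if that passes too quickly. For group meeting, you can plot the 1.3 nm drop as 100% cleavage and label the plateau as the retained fragment.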